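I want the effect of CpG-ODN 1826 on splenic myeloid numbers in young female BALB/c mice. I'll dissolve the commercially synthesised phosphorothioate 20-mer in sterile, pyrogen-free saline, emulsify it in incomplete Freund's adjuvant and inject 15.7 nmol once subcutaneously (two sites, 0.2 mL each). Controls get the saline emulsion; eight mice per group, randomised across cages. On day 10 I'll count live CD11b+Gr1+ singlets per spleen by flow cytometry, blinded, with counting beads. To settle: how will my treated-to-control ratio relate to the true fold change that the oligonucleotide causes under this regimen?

Your control matches the oil, injection volume and handling, so the main question is whether anything besides the oligonucleotide enters only the treated mice. Endotoxin is the obvious candidate, since it also expands CD11b+Gr1+ cells. However, 15.7 nmol is about 100 µg of chemically synthesised material, with no bacterial production step, and your saline is pyrogen-free. Even at a pessimistic 10 EU per mg, you would inject about 1 EU, or roughly 0.1 ng of lipopolysaccharide. Substantial splenic expansion ten days after one subcutaneous dose would probably need micrograms. That leaves a margin of several orders of magnitude, against a strong dose of a TLR9 agonist.

I also considered whether enlarged spleens could distort the count. CpG can drive splenic erythropoiesis and lymphoid expansion, which would shift myeloid percentages, but beads give you absolute numbers. Cell losses during preparation cancel if they are proportionally similar, and with whole spleens dissociated in ample buffer, any difference should be small beside the expected expansion.

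Your ratio should therefore be a fair estimate of the true fold change, within sampling error, and I expect it to be clearly above one. It measures what ODN 1826 adds to incomplete Freund's adjuvant in splenic CD11b+Gr1+ numbers on day 10, which is the effect you asked about. A non-CpG phosphorothioate control would only be needed if you also wanted to attribute that effect specifically to the CpG motifs.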